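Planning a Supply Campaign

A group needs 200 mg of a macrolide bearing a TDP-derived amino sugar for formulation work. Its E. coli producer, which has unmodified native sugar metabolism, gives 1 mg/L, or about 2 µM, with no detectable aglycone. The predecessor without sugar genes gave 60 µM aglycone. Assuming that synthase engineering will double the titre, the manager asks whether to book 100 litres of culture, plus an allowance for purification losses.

Postpone the booking until a host with better sugar supply has been tested, because the volume needed could be about ten times smaller. The plan treats absent aglycone as proof that only the synthase can improve. However, installing a sugar pathway can suppress polyketide output so severely that the little remaining is all glycosylated.

Regrow both strains together and divide the producer's molar glycoside plus aglycone by the predecessor's molar aglycone. Calibrate each compound separately and check recovery. The present figures give 2/60, suggesting roughly thirtyfold room for improvement, although that is no forecast.

Inactivate rmlC, wecDE and vioAB where present, since they divert TDP-4-keto-6-deoxy-D-glucose, and preserve rmlA and rmlB, which supply it. Then try extra sugar gene copies, followed by the synthase changes. Include additional tenfold and hundredfold sample dilutions so that a large rise is measured correctly.

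Calculate the campaign volume as required mass divided by the product of measured titre and purification recovery. The evidence for the gain is narrow and comes from flasks, so confirm it in biological triplicate and in a pilot vessel first.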